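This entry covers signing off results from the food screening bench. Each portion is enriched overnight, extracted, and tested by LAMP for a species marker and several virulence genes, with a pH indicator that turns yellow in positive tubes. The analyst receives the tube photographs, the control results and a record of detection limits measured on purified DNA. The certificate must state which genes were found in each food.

Those limits come from purified DNA only. In food extract, one primer set can amplify too weakly to turn the dye while the others work normally.

1. Spike target-free food with 1 to 10,000 CFU per portion in replicated tenfold steps, then process normally, because clean DNA can hide the loss.
2. Compare colour, gel and qPCR for every gene, flagging any where colour is less sensitive. A ladder without yellow reveals hidden amplification.
3. In species-positive samples, confirm colour negatives for flagged or unvalidated genes by qPCR, because strong controls cannot vouch for weak reactions.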